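A microscopist would naturally take cells making modest amounts of cargo as the fair test of a transport defect. But deplete the export protein SEC23A and those cells look almost normal, while heavy producers slow down, probably because the backup protein is overstretched. An undemanding test can hide a real handicap.

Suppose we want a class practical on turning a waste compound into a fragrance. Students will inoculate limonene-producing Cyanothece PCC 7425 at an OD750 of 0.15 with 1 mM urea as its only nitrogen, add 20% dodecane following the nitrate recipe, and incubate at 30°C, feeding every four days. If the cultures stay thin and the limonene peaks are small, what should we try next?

Ask which ingredient you've excused because it behaved well elsewhere. The overlay is our depletion, nitrate our modest cargo, and urea the condition that exposes the handicap, although here we don't know the mechanism. Miss that, and you'll diagnose hunger and pour in urea, when doses above 2 mM actually shorten healthy growth.

Dodecane leaves this strain almost untouched on nitrate, but inhibits dilute cultures on urea. Adding it straight away sacrifices more limonene than it rescues. So keep the feeds at 1 mM and move the overlay to about 72 hours. Every new medium needs its own tolerance check, so have the class run immediate, delayed and no overlay in triplicate, dividing overlaid growth by overlay-free growth. If inhibition lingers, wait longer or inoculate more densely, and keep whichever schedule recovers the most limonene per culture volume.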